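Whatever appears at the expected position tends to receive the expected name. I have been reading about mouse brain blots, where a band near 55 kDa can be taken for an amyloid assembly. A band there can also occur in mice with human tau and no human amyloid precursor, possibly through antibody cross-reaction. Size alone cannot choose between the explanations.

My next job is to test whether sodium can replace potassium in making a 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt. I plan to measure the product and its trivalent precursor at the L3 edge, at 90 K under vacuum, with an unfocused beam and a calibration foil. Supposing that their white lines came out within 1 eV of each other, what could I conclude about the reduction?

I would be naming a substance from its place on one axis, where two different substances can sit almost together. The white line is my band, and the obvious name for it would be unreacted precursor. Yet adding a 5d electron lowers holmium's peak by only about 0.5 eV. Success, partial success and failure would all fit, and I might abandon a reductant that works.

I could conclude little until I had the second derivatives. The precursor's minimum near 8073 eV, 2–3 eV under its white line, vanishes on reduction. I will also run a 1:1 mixture of precursor and authentic potassium-made salt, using one grid and one smoothing throughout. A weakened minimum in my product, like the mixture's, would mean trivalent contamination. No minimum, with both references showing theirs at similar noise, would let me write "predominantly divalent in the beam", with no percentage attached.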